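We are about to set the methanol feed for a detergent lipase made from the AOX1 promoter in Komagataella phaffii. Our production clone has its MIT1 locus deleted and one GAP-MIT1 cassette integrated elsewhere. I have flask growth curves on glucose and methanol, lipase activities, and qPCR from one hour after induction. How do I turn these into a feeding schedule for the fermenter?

Normally you would fit the methanol growth rate and feed somewhat below it, but that would build your process around a probable shortage of Mit1. The native gene climbs steeply on methanol, whereas GAP-driven supply can drop. With one cassette, expect slow growth, delayed formaldehyde removal and weaker AOX1 promoter activity, which your lipase depends on. Settle the strain first.

1. Make clones with one, two and, if possible, three confirmed cassettes. Your benchmark is the deletion rescued by MIT1 under its own promoter. Hold lipase copy number constant.
2. Assay MIT1, AOX1, DAS and FLD1 RNA before induction and every hour for four hours. Normalize to ACT1, then to the glucose-grown benchmark. Your one-hour sample may have caught a temporary lead.
3. Repeat the RNA measurements after two to three hours in 0, 0.01, 0.1 and 1% methanol. The benchmark's AOX1 and DAS should be highest near 0.1%.
4. Record growth over several days, using a pilot to choose late sampling times for each clone.
5. At those times, combine equal volumes of supernatant and Nash reagent. After 30 minutes at 30°C, read at 410 nm against 0.04–0.2 mM formaldehyde, diluting high samples. A short spike is normal, but a plateau suggests that production and consumption are out of balance.
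6. Take forward the lowest copy number that grows and clears formaldehyde like the benchmark, and check its lipase output. Do not assume that more is better.

Two copies will probably recover growth without recovering the normal concentration response. If you intend to steer expression through methanol level, use the native promoter.

Now fit the growth rate of the chosen clone and base the feed on that. These expectations rest on limited batch-culture evidence, so keep measuring formaldehyde during the first fermenter runs.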